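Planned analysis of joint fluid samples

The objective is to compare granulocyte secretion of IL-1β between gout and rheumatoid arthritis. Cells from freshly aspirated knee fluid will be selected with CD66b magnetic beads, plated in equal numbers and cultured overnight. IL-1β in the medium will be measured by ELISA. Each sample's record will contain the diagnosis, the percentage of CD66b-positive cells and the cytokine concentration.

Reporting these concentrations as granulocyte secretion could credit the wrong cell. EasySep CD66b selection of fresh blood mononuclear cells from adults with surgical sepsis captures CD66b-low CD14⁺ monocytic cells along with granulocytic ones. That finding may not extend to joint fluid, but if it does, a small monocytic population could supply much of our IL-1β.

We will first examine a few products from each diagnosis. Fc-blocked aliquots will be stained for viability, CD66b and CD14, with CD15 as support. A control omitting only CD66b will define its threshold. Among live single cells, with monocytes inside the scatter gate, we will count CD14⁺ CD66b-low events, including those below threshold.

If these are too scarce to affect secretion, the comparison will proceed with CD14 added to routine purity records. Otherwise, we will report both proportions and ascribe secretion to the mixed fraction. For a granulocyte-specific estimate, we will first try CD14 depletion before selection, accepting it only after reassessing composition, recovery and activation.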